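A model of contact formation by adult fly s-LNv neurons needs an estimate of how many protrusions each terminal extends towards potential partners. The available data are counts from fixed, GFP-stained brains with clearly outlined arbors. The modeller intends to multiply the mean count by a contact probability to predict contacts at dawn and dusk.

Let a living terminal have N filopodia, each making contact with probability p. Expected contacts equal pN. Fixation preserves the arbor but leaves only a fraction r of its filopodia, so the slides predict prN. Because r is unknown and may differ between dawn and dusk, even the ratio is unreliable.

Measure N directly instead. Dissect brains individually in saline, image native fluorescence unfixed within roughly 15 minutes, and count blind, treating brains as replicates. Hold temperature and membrane reporter dosage constant, since either may change N itself.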